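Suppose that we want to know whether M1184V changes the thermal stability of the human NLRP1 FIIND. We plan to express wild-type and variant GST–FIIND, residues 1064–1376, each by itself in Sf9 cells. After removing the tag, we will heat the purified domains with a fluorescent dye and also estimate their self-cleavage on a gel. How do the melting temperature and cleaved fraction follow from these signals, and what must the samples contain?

Begin with what produces each signal. The dye brightens when unfolding exposes hydrophobic surfaces, and the gel separates intact FIIND from its ZU5 and UPA fragments. Both signals come from FIIND itself.

A supply problem arises in a different experiment, building the ternary complex with DPP9. There, Sf9 coexpression with FIIND M1184V can provide too little free UPA, so that coeluting proteins show only DPP9 dimer by SEC–MALS. Coexpressed SUMO–UPA is the remedy, and because results vary among labs, anyone making that complex should check its mass with and without the fusion. Here each FIIND is expressed by itself and no DPP9 complex is being built, so the ordinary preparation is right.

1. Purify each protein by GST capture, TEV cleavage and gel filtration. Collect the monomer fractions, since wild type also forms oligomers, and match the buffers and concentrations.
2. Heat replicate samples with dye from 25 to 95 °C at about 1 °C per minute, alongside a buffer blank.
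3. Let F be the fluorescence, and let N and U be the folded and unfolded baselines. If a fraction f is unfolded, then F = (1 − f)N + fU. Rearranging gives f = (F − N)/(U − N).
4. Find the temperature at which f = 0.5, excluding the late decline caused by aggregation. For a single transition, this lies near the steepest part of the curve. Call it an apparent melting temperature, because such unfolding is usually irreversible.
5. Run samples that have not been through the melt on SDS–PAGE. Staining is roughly proportional to protein mass, and cleavage conserves that mass, so the cleaved fraction is approximately (ZU5 + UPA)/(intact + ZU5 + UPA), using band intensities.

Separately expressed UPA could only distort that ratio. Express each FIIND alone, and report the difference in melting temperature beside the two cleaved fractions.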